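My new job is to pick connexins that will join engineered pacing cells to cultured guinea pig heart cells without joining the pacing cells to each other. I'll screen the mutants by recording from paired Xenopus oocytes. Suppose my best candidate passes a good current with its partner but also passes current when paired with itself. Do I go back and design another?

Not yet. An engineered connexin can self-couple in oocytes without doing so detectably in mammalian cells, although the evidence is just one variant in one oocyte batch. I'll patch about ten self-pairs of Cx43/Cx45 double-knockout HEK293FT cells at the expression my pacing cells need. Alongside them I'll run the intended pair, Cx36 as a positive control and untransfected cells for background, labelling and selecting all transfected pairs alike. If self-coupling exceeds background at that expression, I'll redesign. If it doesn't, and both positives work, I'll carry the candidate forward at that level.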